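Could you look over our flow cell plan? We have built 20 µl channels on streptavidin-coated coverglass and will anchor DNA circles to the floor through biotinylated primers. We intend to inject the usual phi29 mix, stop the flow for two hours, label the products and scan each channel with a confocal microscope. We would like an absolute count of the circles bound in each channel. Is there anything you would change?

Yes, add PEG 4000 to 15% during amplification. Your channel floor is the same kind of surface as a streptavidin slide, where ordinary buffer produces dim, sprawling products with multiple maxima. Confocal optics cannot stop those from being overlooked or divided into several objects. With PEG, expect approximately one bright, round object per bound circle. Compaction oligonucleotides recover only a small fraction of that count.

Prepare 50 µl for two channels from 15 µl of 50% PEG 4000, 5 µl of 10× buffer, 1.25 µl of 10 mM dNTPs, 1 µl of phi29 (10 U/µl) and 27.75 µl of water. Load this viscous mix slowly, seal the ports and keep it humid at 37 °C for your two hours. Flush twice and label. The shape survives flushing, so later buffers need no PEG.

The best concentration is established for only one kind of slide. Devote four channels to 0, 10, 15 and 20%, and pick by number, intensity and roundness. Before calling counts absolute, compare them with input minus unbound circles, measured by junction-spanning digital PCR.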